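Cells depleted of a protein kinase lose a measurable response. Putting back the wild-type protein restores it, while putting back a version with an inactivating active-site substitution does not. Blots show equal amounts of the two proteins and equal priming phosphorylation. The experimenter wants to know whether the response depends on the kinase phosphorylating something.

Rescue can depend on catalysis, conformation, or both. An active-site substitution can disturb both, because bound nucleotide helps set a kinase's shape. Blots for abundance and priming can miss this, so one failure has two explanations.

Neglecting ADP competition, occupancy is [ATP]/([ATP] + Kd). Assume 2 mM ATP and a wild-type Kd of 5 µM. Binding 100-fold more weakly leaves 80% occupancy, while 1,000-fold leaves 29%. Inactive PKCα D463H has roughly the first loss and mimics or exaggerates wild type. Equally inactive D463N exceeds the second and behaves differently.

It follows that you need at least two inactive substitutions. Titrate ATP and ADP against each, check their regulation in cells, and repeat the rescue at matched levels beside wild type and empty vector.

Any rescue makes catalysis dispensable in that setting, although overshooting wild type at endogenous expression suggests a bypass. If all fail, including a normally regulated mutant, a catalytic requirement gains support.

Occupancy remains an unproven explanation and laboratories report mixed results, so check whether affinity tracks behavior for your kinase.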